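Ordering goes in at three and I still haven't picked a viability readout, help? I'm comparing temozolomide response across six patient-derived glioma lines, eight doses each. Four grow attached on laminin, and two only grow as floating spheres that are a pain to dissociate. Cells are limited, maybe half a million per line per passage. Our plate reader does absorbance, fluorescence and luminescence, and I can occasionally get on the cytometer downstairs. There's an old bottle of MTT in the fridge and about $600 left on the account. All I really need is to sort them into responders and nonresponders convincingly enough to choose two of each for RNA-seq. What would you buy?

I'd buy CellTiter-Glo 3D and white 96-well plates, including some ultra-low attachment ones. It lyses spheres directly and needs few cells, whereas MTT requires medium removal that loses floaters. Check the price, since 100 mL could exhaust your budget. At 50 µL per well, two triplicate runs of all six lines need about 20 mL, so three 10 mL bottles cover you.

1. Seed 1,000 to 2,000 cells per well in 100 µL, avoiding edge wells. Break spheres into small, even clumps and mix often.
2. Treat the next day with threefold dilutions from 500 µM, matching DMSO throughout at 0.5% or less. Include vehicle and medium-only wells.
3. Read at seven days, or longer for slow lines, because temozolomide needs at least two divisions to act.
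4. Let spheres settle, gently remove 50 µL, and add 50 µL reagent. Shake for five minutes and read 25 minutes later.
5. Rank by area under the curve and take the two consistent extremes at each end.

Read a few wells on a separate plate on dosing day, so slow growth doesn't masquerade as resistance. If money is too tight, resazurin is cheap and workable, though it penetrates large spheres less evenly. For RNA-seq, avoid having both sphere lines form one group, or culture format will confound response.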